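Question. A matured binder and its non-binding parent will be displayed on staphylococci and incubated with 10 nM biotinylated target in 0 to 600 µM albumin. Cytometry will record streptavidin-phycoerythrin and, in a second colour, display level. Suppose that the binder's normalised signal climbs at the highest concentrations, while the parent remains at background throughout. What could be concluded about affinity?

Model answer. The usual worry would be nonspecific staining, but that should brighten the parent too. More relevant is that one part of the medium dwarfs the reactants in concentration, which gives its weakest side effects a chance to matter. Millimolar TCEP, a routine reducing agent, can silence a succinate transporter, probably by loosely imitating a substrate that it outnumbers thousands of times.

Albumin is in comparable excess here, although its effect is in the opposite direction and need not share that mechanism. On the little evidence available, it can increase fluorescence from unrelated binders of a target alike. Calling the climb an affinity gain could therefore mistake a property of the assay for a virtue of this protein.

The result would show only that binding persists. The flat parent cannot exclude an artifact that depends on target binding. Repeat the full titration alongside an unrelated protein that binds the target but not albumin, and read a shared climb as the assay's baseline. Reserve any affinity claim for kinetic measurements or target titrations with separately fitted plateaus.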